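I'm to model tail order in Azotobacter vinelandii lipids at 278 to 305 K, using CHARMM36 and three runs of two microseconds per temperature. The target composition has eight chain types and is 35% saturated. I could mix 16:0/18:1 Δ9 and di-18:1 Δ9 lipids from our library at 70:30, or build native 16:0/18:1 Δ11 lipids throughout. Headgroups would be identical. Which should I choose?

Sampling is the obvious concern, but replicated runs that long should be ample for fluid tails. What matters more is that both options squeeze many shapes into two. A mixture stripped of its irregular members probably packs more neatly, so authentic ingredients needn't give authentic behaviour, particularly if their proportions drift.

The native option loses six chain types and also lifts saturation to 50%. It could exaggerate order near 278 K, and I would report a cold stiffening that I had built in myself. The library option loses variety too, but has exactly 35% saturated chains.

In E. coli models, retaining only dominant native chains can over-order the bilayer even at correct saturation, and shifting the double bond from Δ11 toward mid-chain can compensate. Findings elsewhere are mixed, and this is another extract, so my choice is provisional.

I'll take the Δ9 mixture, keeping the 30% with no saturated chain. Alongside it I'll run all eight chain types, and plot area, thickness and trans fraction against temperature. I'll accept it if values and slopes agree, with no extra bend at the cold end.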